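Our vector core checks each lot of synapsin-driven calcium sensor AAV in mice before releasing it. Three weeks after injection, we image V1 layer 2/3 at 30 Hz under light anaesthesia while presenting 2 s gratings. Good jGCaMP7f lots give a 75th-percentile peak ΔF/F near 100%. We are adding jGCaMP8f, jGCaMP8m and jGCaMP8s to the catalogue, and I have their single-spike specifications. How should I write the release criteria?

The usual approach is to scale the existing specification by single-spike sensitivity, but that would reject good lots. All three newcomers beat jGCaMP7f on one spike, whereas only jGCaMP8s beats it in your assay. Sampling at 30 Hz skips the tops of rapid transients, and fast decay probably reduces summation across a burst.

Multiply your benchmark by factors for gratings at that frame rate instead:

- For jGCaMP8f, use 0.4 and expect about 40%.
- For jGCaMP8m, use 0.85 and expect about 85%.
- For jGCaMP8s, use 1.9 and expect about 190%.

These assume 0.7 times neuropil subtraction, a 0.7 s prestimulus baseline, five trials and peaks at each cell's preferred stimulus. Include cells showing an evoked increase by one-way ANOVA at P < 0.01, since a shared ΔF/F cutoff would penalize jGCaMP8f.

The factors have a thin evidence base, so inject a trusted lot of each sensor into several healthy mice and derive release limits from their individual scores. State the stimulus and frame rate on the certificate, and recalibrate if either changes.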